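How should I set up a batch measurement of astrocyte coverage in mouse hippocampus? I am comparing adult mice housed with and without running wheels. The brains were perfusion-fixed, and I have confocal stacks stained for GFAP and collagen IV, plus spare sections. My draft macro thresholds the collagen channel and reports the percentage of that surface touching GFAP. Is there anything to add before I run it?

Check the mask first. In perfusion-fixed adult rat brain, heavily GFAP-wrapped vessels often show little or no collagen IV, even after pepsin retrieval. A macro like yours would drop those segments and underestimate coverage. The evidence is limited, so test whether your mice behave similarly.

Stain spare sections from both groups with an independent vessel marker, such as CD31, confirming that it is continuous and leaves GFAP staining intact. If collagen disappears along wrapped stretches, build your mask from the new channel. Choose carefully, because tomato lectin can miss vessels and fluorescent gelatin perfusion can reduce GFAP-positive area.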